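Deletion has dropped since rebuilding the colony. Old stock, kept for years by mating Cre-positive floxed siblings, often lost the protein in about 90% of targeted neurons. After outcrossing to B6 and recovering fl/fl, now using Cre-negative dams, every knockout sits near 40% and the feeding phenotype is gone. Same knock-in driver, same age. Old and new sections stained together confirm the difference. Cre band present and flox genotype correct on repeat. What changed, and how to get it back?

Most likely you halved the Cre dose. Years of mating Cre-positive siblings would have made many animals homozygous for the knock-in, whereas Cre-negative dams can only give heterozygotes. A simple Cre band looks the same for both. One copy can leave the protein in enough neurons to hide a phenotype that appears with two. This does not hold for every driver and floxed allele, so check it in yours.

The candidates, in order, are:

1. The old stock had two Cre copies. Test archived DNA, or DNA from old sections, with a PCR that distinguishes the knock-in from the wild-type driver locus. If the 90% animals were homozygous, intercross Cre/+; fl/fl mice. A quarter of the pups will be Cre/Cre, with heterozygous littermates to stain alongside them.
2. The old stock carried a germline-deleted allele. Flox/null mice can read as fl/fl in a standard assay and need only one recombination per cell. Run a deletion-specific PCR on old non-target tissue, especially from any Cre-negative animals. Switching to Cre-negative dams would also have removed any maternal Cre contribution. The fix is to breed flox/null deliberately.
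3. The B6 background changed recombination efficiency. This is less likely, and worth pursuing only if both PCRs are uninformative and restoring the Cre dose fails. Recovering the old stock, if any was frozen, is then the fallback.

Be careful about the feeding phenotype. It may need near-complete deletion, but two knock-in copies can also reduce or abolish expression of the driver's own gene, which could itself alter feeding. Include Cre/Cre mice without the floxed allele, and measure the driver gene's expression.

I would run both PCRs now and set up the intercross as the quickest way to reproduce the old result. If two copies restore deletion and the Cre/Cre controls are normal, keep using Cre/Cre knockouts, genotyping both driver alleles in every litter. If the insertion disables its host gene or those controls are abnormal, use one Cre copy on flox/null, making the null with a germline deleter if necessary. Compare those with Cre-negative flox/null and Cre-only controls. Either way, stain a few brains before starting a feeding cohort. If high deletion returns and the phenotype comes with it, in the knockouts only, you have good evidence that it belongs to your target gene.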